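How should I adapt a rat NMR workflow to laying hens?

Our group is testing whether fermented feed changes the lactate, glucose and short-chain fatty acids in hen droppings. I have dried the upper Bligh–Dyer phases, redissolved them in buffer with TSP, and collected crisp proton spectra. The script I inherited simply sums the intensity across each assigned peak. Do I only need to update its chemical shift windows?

You also need to see what lies underneath those peaks. Fecal extracts can carry a broad background between 1 and 5 ppm, however crisp the lines. Your script would add it to the metabolites, possibly inventing a feed effect. Plot all the birds together at identical scale and see whether the baselines separate.

If so, the best option is ultrafiltering fecal water (3 kDa, ten preliminary rinses, 14,000 × g, 30 minutes, 4 °C). Failing that, filter matched subsamples from each feed and extend the script. For phased intensities y, compute z(i) = y(i) − min[y(i−n), …, y(i+n)], where n is the search width divided by Hz per point. Next, subtract the mean of the first sixteenth of z, checking that it contains no peaks, and mask generously around water.

Tuning matters especially for hens. A width of 175 Hz suits rat material at 700 MHz but can serve chicken material less well. Compare several against your filtered baselines, then fix one for both feeds.

Validation is limited, and fitted sugar values can even rise after correction, so check glucose by standard addition.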